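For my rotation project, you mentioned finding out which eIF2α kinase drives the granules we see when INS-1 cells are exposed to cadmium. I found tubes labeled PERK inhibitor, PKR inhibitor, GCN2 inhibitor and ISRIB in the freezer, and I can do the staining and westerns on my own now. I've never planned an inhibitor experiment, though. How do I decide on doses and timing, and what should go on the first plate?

Use the first plate to settle the cadmium conditions, because an overwhelming dose can hide inhibition. Unless you already have a dose response, try half, one and two times your usual concentration at two time points. Include untreated cells, arsenite (0.5 mM, 45 minutes), and cadmium plus 200 nM ISRIB. Pick the mildest condition giving granules in roughly half to two thirds of cells. ISRIB acts downstream of all four kinases, so granule loss supports eIF2α dependence even though phosphorylation persists.

Next, find out exactly what the tubes contain, since doses are compound specific. Reasonable starting points are 0.5 µM GSK2606414 for PERK, 0.5 µM C16 for PKR and 1 µM GCN2iB. Test threefold above and below too, adding them an hour before cadmium and leaving them in. Match DMSO throughout and include each inhibitor alone, especially as beta cells tolerate PERK inhibition poorly.

Score granules and blot phospho- and total eIF2α in parallel. To trust a negative result, show that each inhibitor blocks its own trigger: thapsigargin (1 µM, one hour) for PERK, transfected poly(I:C) for PKR and amino acid starvation for GCN2.

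Count a kinase as a hit only if phospho-eIF2α falls along with the granules. At 5 µM, C16 can block granules without lowering phosphorylation, possibly because it moves nuclear RNA-binding proteins such as HuR into the cytoplasm. Whether lower doses do this in INS-1 is uncertain, so co-stain HuR with G3BP1 as your granule marker, and seek a dose that inhibits PKR without moving HuR.

Your set misses HRI, a strong candidate because cadmium causes oxidative stress. If only ISRIB works, try HRI siRNA, then inhibitor combinations. Confirm any hit by knockdown too, as these compounds have off-target effects.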